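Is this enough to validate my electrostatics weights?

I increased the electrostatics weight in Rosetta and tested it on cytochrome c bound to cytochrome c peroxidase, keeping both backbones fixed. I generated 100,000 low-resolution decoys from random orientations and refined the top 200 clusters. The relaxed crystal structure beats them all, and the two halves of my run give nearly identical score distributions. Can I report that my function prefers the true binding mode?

Not yet. Your native began inside its funnel, while rivals had to be found by luck. Both halves can miss the same deeper basin, and polishing clusters only explores nearby.

Generate competitors with low-resolution, rigid-body replica exchange, using three temperatures spanning mostly bound to mostly unbound. Discard the hottest level and interchain scores above +10, then refine everything remaining exactly like your native. Claim a provisional pass only if independent simulations converge and the native basin stays clearly lowest in interface energy. A clearly deeper alternative means failure. Anything else is inconclusive.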